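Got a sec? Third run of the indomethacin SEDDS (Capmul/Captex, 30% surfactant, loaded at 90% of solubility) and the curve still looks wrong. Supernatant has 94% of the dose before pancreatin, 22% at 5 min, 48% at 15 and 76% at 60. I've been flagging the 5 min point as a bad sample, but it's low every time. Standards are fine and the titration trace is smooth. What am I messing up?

Probably nothing. A medium-chain SEDDS loaded near saturation can dip sharply in the first minutes of digestion and then partly recover. Yours repeats three times, so keep that point.

Before pancreatin, the fine droplets stay in the supernatant, so their drug counts as aqueous. My best bet is that early digestion moves it into a dense oil that spins down just above the pellet, plus some precipitate. It then returns as digestion products form micelles and vesicles, and ionised indomethacin can redissolve, especially from an amorphous solid. The early products may briefly exceed what the medium can solubilise, though that mechanism is unconfirmed. Report the pre-enzyme and 5 minute values as your observed range, since the endpoint hides most of the drop.

Next run, sample just before enzyme and at 2, 5, 10, 15, 30 and 60 minutes, as the true minimum may be earlier. Assay the aqueous phase, any oily layer (sunken or floating), the pellet and an unspun aliquot, keeping oil out of the aqueous sample. Check the fresh 5 minute pellet under polarised light for solid particles, with birefringent ones suggesting crystals. Compare with a drug-free digest, since calcium soaps can mislead you. Repeating at half the loading should shrink a precipitation dip considerably. If you need a fix, try that or more surfactant, around 60%, which can prevent the dense oil.

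Check the pH of the spun 5 minute sample too. If lipolysis continues in the tube, the falling pH can precipitate indomethacin despite a smooth titration trace. To prevent that, add fresh 4-bromophenylboronic acid to about 5 mM immediately on sampling and spin promptly.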